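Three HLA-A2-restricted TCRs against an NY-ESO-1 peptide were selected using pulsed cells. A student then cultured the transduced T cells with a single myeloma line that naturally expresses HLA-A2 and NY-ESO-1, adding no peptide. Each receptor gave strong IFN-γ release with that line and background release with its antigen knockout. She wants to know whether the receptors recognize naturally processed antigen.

Most people would compare the line with its knockout, and here that is right. Activation occurs when displayed peptide, D, exceeds a receptor's threshold, T. Roughly, D equals antigen supply multiplied by the cell's presentation efficiency. Silence therefore shows only that D is below T, so an epitope with no responders calls for more antigen and another cell background before any rejection.

Here, every receptor responds, so D exceeds all three thresholds. Subtract each knockout signal, report recognition of processed antigen, and advance all three to functional ranking.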